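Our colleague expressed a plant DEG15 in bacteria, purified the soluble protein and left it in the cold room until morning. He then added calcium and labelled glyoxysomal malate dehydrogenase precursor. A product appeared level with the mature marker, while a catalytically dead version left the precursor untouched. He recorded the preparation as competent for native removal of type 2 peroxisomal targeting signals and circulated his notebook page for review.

The conclusion goes beyond the data. His dead enzyme shows that DEG15 was responsible, but DEG15 can also act as a general protease, and that activity is enough to produce this band. The precursor has such a sensitive junction that even an unrelated cysteine endopeptidase matures it.

The essential correction is to require processing of two other precursors, thiolase and glyoxysomal citrate synthase. Each must give a well-defined product that matches its mature marker and is absent with buffer or dead enzyme. If only the original substrate responds, he should record a failed preparation.

For the repeat, he should radiolabel all three precursors by translation and pellet aggregates at 50,000 × g for 20 minutes. Overnight cold storage lets DEG15 degrade, so he needs a fresh preparation, checked on a gel. Reactions should contain 10 µL each of enzyme and substrate and run at 30°C for three hours and overnight. One series receives 2 mM calcium with calmodulin, and the other receives 2.5 mM EDTA/EGTA. Less cleavage in the second would fit processing by the calcium-favoured dimer. A separate digest of 0.13% β-casein at 30°C, sampled at 0, 4 and 24 hours, will expose general activity.

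A negative outcome would be unsurprising. Soluble bacterial DEG15 can lack specific activity even with both cofactors, possibly through incomplete folding. Knowledge here comes from a single expression system, however, and the assay lacks a proven recombinant positive control. Dimer from plants, if obtainable, would let him verify the substrates and conditions and establish thresholds.

Repeated failure should send him to a deg15 knockout plant with his criterion intact. There he can introduce full-length DEG15 and any variants, each retaining its peroxisomal targeting signal, and follow maturation of thiolase and malate dehydrogenase by immunoblot. Both depend on DEG15 in vivo. He should call a variant inactive only after showing that its protein accumulates.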